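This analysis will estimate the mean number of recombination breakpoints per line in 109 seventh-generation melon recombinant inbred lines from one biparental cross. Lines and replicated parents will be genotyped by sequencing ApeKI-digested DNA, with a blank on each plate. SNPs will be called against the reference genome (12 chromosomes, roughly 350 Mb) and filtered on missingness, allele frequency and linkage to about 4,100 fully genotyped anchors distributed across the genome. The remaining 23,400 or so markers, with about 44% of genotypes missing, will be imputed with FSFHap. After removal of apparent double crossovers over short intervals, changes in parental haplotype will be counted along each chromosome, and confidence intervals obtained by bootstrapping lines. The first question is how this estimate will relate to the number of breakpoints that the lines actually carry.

FSFHap was developed for sparse sequencing data from biparental families, particularly maize inbred lines. It relies on two distinguishable parental haplotypes, long unbroken blocks and a broadly correct marker order. Your melon lines fit that model well: they are diploid, come from one cross and should retain only about 2% heterozygosity.

The 44% missingness could in principle produce wrong parental assignments and false crossovers. However, 4,100 complete anchors give one marker per 85 kb on average. Taking a rough map length of 1,200 to 1,500 cM, and nearly two breakpoints per Morgan after repeated selfing, I would expect roughly 25 to 30 breakpoints per line. That leaves on the order of a hundred anchors per parental block. Nearly every missing call will lie between anchors that agree, and where they disagree, imputation mainly affects where the breakpoint is placed. Inflating the mean by 10% would take about three false switches per line, persisting against the anchors and surviving your double-crossover filter, which is unlikely.

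That filter will also remove some real short segments, and crossovers beyond the terminal markers will be missed. With blocks averaging tens of centimorgans, a cutoff of around a centimorgan should lose only a few percent. Conversely, a misplaced or inverted reference scaffold could add false switches. Your linkage filter should remove much of this, and any large remaining error would stand out as many lines switching at the same position.

The estimate should therefore be close to the mean number of breakpoints the lines really carry, probably a few percent low, and the plan is sound as it stands. The bootstrap interval will describe variation among lines without including that small undercount. Report the result as breakpoints accumulated per inbred line, which is about twice the crossover count of a single gamete.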